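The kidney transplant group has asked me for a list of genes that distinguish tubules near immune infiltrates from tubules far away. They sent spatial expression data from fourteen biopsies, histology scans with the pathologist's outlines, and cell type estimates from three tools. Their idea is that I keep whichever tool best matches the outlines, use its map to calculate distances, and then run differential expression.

My distances depend on those outlines, which may omit whole infiltrates. A tool that finds the omitted ones could lose, leaving inflamed tubules in my "far" group. So first I'll pool every tool's high-scoring unmarked spots and shuffle their crops with equally many random spots and some outlined ones. A second pathologist will grade infiltration blind. Candidates that grade above random and resemble outlined spots indicate omissions. I'll correct only reviewed spots and rescore. If the winner changes, the choice is unresolved, and I'll derive the gene list under each contender.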